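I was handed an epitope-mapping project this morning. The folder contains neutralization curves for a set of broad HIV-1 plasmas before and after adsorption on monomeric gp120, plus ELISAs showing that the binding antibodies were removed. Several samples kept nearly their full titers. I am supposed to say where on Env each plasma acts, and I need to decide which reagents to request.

What stands out is that every depletion used monomer, and nobody tested N332 directly. Those ELISAs only tell me that binders to that protein were cleared. I could overlook up to half my N332 responses by trusting depletion.

I will request single and double supersite glycan knockouts, since neighboring glycans can compensate, and run every plasma against them and their parents. Repeated losses across four or more backgrounds will override a flat adsorption result. Not every lab sees this discordance, so I will count how often it appears here.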